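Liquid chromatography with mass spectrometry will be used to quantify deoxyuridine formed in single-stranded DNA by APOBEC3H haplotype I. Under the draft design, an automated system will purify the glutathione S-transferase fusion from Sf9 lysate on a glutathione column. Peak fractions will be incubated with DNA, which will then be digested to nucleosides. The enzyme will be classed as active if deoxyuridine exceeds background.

The primary sample will be changed to fusion protein captured on loose glutathione beads. Haplotype I produced this way in Sf9 cells is active while bound and lacks detectable activity after elution. A different detector cannot be relied on to overcome that, so negative column fractions will not count as evidence of an inactive enzyme.

Beads will be washed and used immediately, as they lose activity when held at 4°C. A 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT will receive DNA at 100 nM for two hours, initially at 37°C. The DNA will then be separated from the beads, desalted and digested.

Beads carrying the inactive E56A mutant will define background, including any deamination introduced during digestion. Because this readout is an adaptation of a gel assay, a uracil-containing oligonucleotide will first be taken through the workflow to confirm recovery and detection. The activity call will rest on the excess of deoxyuridine from fresh wild-type beads over mutant beads.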